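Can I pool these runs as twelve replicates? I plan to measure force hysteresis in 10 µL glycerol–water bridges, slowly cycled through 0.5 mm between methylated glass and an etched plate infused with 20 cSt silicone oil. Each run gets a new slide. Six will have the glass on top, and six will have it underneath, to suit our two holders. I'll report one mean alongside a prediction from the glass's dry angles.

Best answer: You are swapping the positions of a surface that can give up lubricant and one that can receive it. Lubricant that lands on a partly wettable solid can increase the resistance at a contact line, probably by piling into a ridge. Anything affecting its delivery may then affect the result.

In this system, force hysteresis is larger with the infused plate on top, probably because gravity assists transfer. Pooling would turn that systematic difference into apparent noise, and give a mean that describes neither arrangement. New slides won't help, since each bridge brings oil to its own slide.

The dry prediction will fail too. Oil roughly doubles the angle range on the glass, from 14° to about 30°, and the plateaus disappear. The glass contact line barely moves, leaving the sliding to the infused end. Analyse the runs as two groups of six, or run all twelve in one orientation. Record angle and radius at both plates, and confirm transfer with dyed oil in each arrangement. Base your comparison on those measured shapes and the cloaked tension from a pendant drop, which should be near 50 mN/m.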